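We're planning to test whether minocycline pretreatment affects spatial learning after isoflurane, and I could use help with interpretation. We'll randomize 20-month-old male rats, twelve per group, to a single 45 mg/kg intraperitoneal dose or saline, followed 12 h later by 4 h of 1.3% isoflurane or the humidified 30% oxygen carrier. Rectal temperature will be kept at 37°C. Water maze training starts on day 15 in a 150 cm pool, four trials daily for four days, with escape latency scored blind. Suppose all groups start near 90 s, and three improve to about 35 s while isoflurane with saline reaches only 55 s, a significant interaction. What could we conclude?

Escape latency works as a learning measure in healthy young rats because they see the cues, swim at similar speeds and want to escape. Twenty-month-old rats vary more in eyesight, stamina and tolerance of cool water. Randomization spreads those traits across groups, however, and three equally old groups reaching 35 s shows that these animals can perform the task.

The remaining question is whether treatment changed swimming. Explaining 55 s against 35 s by speed alone would require the isoflurane-saline rats to swim about 36% more slowly over the same paths. Isoflurane's motor effects resolve within hours to a day, and a single minocycline dose clears within a few days, so such slowing on days 15–18 is unlikely. The minocycline-only group also performs like the controls. Similar starting latencies add little reassurance if 90 s is the trial limit, but path length and speed from the tracking records would readily confirm the point.

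Four hours of anaesthesia may also lower blood pressure or raise carbon dioxide in old rats. Supplemental oxygen and temperature control make severe injury less likely, and both anaesthetized groups undergo the same procedure, so this mainly limits claims about mechanism.

The reasonable conclusion is that this isoflurane exposure impaired water maze acquisition about two weeks later in aged male rats, and that minocycline pretreatment prevented or substantially reduced the impairment without improving performance on its own. Impaired spatial learning is the likeliest reading. These data do not establish an anti-inflammatory mechanism or an effect on memory retention.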